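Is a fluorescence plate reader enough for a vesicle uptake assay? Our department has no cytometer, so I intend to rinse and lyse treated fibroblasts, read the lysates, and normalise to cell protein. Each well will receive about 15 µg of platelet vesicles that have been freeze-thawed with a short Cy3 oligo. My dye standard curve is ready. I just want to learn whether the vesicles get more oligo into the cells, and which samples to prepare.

It can be, provided your vesicles reach the wells. Leave out the customary post-loading ultracentrifugation unless you know your recovery, because pelleting 15 µg just once can discard virtually all the oligo signal the vesicles carry. Dose one set of wells with the uncleaned mixture and another with an equal total amount of oligo, in the same buffer and final volume. Rinse both thoroughly before lysis. The vesicle contribution is fluorescence per milligram of cell protein in the first set minus that in the second. This includes surface-bound oligo, so call it cell-associated signal.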